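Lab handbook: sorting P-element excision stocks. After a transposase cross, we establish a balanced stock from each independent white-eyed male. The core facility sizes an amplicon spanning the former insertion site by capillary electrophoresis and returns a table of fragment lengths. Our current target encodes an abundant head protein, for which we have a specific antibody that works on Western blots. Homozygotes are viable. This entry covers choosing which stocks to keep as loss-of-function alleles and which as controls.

1. Validate the blot with a known null, because a missing band is informative only if the antibody is specific.
2. Blot homozygotes from every stock before discarding any. This step matters most. Even exact fragment sizing misses changes outside the amplicon, and a stock with intact exons may lack protein.
3. Measure unsaturated bands, subtract background and normalize to loading to obtain S. Calculate (S_line − S_null)/(S_control − S_null). Keep stocks reproducibly below the range of control replicates.
4. Cross candidates to a deficiency, compare them with heterozygous controls, and test cDNA rescue. Failure to complement and successful rescue implicate the gene.
5. Sequence the whole locus, including introns, against the parental chromosome and a verified precise excision, so that strain polymorphisms are not mistaken for lesions. Keep confirmed alleles even if their changes look harmless.
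6. Require normal protein and phenotype of any control, because a normal fragment length guarantees neither.

The evidence for such hidden losses is one Minos allele, so their frequency with P elements is unknown. Comparing your blots with the sizing table will reveal any in your collection. Blots can miss inactive proteins that retain the epitope.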